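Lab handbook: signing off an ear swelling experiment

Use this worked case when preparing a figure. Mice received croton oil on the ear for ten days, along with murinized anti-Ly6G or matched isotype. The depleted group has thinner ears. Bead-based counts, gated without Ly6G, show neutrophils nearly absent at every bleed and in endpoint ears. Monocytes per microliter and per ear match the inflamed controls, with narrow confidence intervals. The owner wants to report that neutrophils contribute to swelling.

1. Compare ear thickness between the groups as usual, reporting the difference and its confidence interval with each mouse as one observation. The depletion held, so this comparison answers the question.
2. Show the monocyte counts alongside it. A second regimen is needed when murinized antibody drives monocytes up, since they could alter swelling themselves. Here their absolute numbers are stable in blood and ear, so no repeat is called for.
3. Report that the result supports a neutrophil contribution, because swelling fell with sustained neutrophil loss, and sign off the figure.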